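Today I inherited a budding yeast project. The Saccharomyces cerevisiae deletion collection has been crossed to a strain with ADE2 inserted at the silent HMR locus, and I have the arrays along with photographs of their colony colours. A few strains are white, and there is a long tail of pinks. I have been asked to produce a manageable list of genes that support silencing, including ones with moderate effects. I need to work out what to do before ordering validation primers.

My instinct is to rank the pinks, but unrelated deletions might change pigment too. With centromeric ade6+ in fission yeast, colour works for severe defects, whereas middling growth without adenine is several times richer in known silencing genes than middling colour. That evidence is thin, and I cannot assume it transfers to another species and locus.

I will pin quadruplicates onto medium lacking adenine, plus supplemented medium to flag poor growers. My controls will be the parent, sir3Δ for complete loss and sir1Δ for partial loss. I will read the plates when the partial control outgrows the parent. If it never does, this readout will not serve.

I will assign four growth grades, from strong through intermediate and marginal to parental. The upper two will form my provisional list, whatever their colour, with no slots held for pinks.

Before committing, I will calculate known silencing genes divided by total strains for every growth and colour grade. That will tell me whether growth wins here and where to stop. Then I can check deletions by PCR and test native silent-locus expression.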